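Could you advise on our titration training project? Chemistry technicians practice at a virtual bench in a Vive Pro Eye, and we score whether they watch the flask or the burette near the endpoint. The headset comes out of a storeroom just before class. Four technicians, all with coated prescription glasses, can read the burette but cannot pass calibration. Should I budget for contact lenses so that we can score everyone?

Try refitting those four before buying anything. Coatings are an easy suspect, but frames often press the headset's lower rubber flaps over its infrared illuminators. The burette can remain readable while the tracker is short of light.

Bring the headset out early and let it run. There is no established warm-up time, so check that neither the glasses nor the headset lenses mist over during wear. Most importantly, turn the flaps down and away from the lenses as the headset goes on, and make sure the frames do not drag them back. Calibrate with glasses in place. If that fails, take it off, look for displaced flaps and mist, and try again. Only then ask whether the technician owns contacts, which track about as well as eyes needing no correction.

This advice comes from practical experience, and some glasses may still defeat it. Even successful wearers give noisier, less accurate gaze. Have them fixate head-fixed targets covering the positions and depths of the glassware, inspect each eye separately, and size your scoring regions from those errors.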